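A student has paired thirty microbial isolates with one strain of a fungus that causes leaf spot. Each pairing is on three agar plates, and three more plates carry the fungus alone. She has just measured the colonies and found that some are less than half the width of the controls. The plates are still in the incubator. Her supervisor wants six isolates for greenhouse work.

**1. Why should she hesitate to take the six isolates beside the smallest colonies?**

Width records how far the fungus spread, and says little about whether it is still alive. A strong inhibitor may merely pause growth, while a modest one may destroy the hyphae after they have expanded. Her shortlist could miss most of the killers.

**2. What should she measure next?**

She should transfer an equal-sized plug of pathogen from the same position on every plate, including controls and weak inhibitors, to fresh medium. Once controls have grown well, vitality is 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death, and about 100 means reversible suppression. Plugs that sprout the antagonist need flagging, because continued suppression can imitate death.

**3. What else does she need before choosing?**

She needs a second pathogen strain, which may survive what kills the first, and a non-antagonistic isolate, which shows how much any neighbor restricts growth. She should favor isolates that sharply cut regrowth of one strain and beat that baseline against the other. Strong reversible inhibitors also deserve greenhouse places, since killers are not proven to protect plants better.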